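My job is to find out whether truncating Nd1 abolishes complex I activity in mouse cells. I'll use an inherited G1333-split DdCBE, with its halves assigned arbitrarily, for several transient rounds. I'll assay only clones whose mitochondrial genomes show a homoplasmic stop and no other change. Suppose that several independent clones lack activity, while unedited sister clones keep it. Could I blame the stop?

Nobody chose which way round this two-part enzyme sits, and mounting can favour one DNA strand, probably by changing how the enzyme faces the helix. Central cytosines edit best with G1333-C on the TALE recognizing the opposite strand and G1333-N on its partner. Mine may well be backwards, which would mislead me if I were judging how editable the site is.

But I'm asking what the finished mutation does, and every clone qualifies by its sequence. Orientation could change how long I wait for those clones, but not their verified genotype. I could attribute the loss to the stop, so I'll use the editor as supplied.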